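Dear colleague,

It is easy to read a healthy fungus as proof that the genes you silenced don't matter. But a construct that suppresses several related genes in a flask can let some escape in the host plant, possibly through their effects on each other. Wherever suppression is incomplete, whatever remains active can keep the job going and conceal its importance.

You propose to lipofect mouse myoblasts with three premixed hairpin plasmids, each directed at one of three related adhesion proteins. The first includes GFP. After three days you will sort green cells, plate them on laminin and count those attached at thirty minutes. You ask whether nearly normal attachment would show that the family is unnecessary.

It wouldn't, because you too would be taking full suppression on trust, and a spared relative can cover for the rest. Any green cell that fails to express another hairpin retains that protein, and might attach perfectly well. The fungal escape depends on surroundings, whereas yours would vary between cells, so a pooled measurement won't expose it properly.

In A549 cells, lipofection delivers plasmids in thousands, yet only about half of expressing cells detectably express all of three. The cause is unknown, and extra DNA is no cure. I can only suspect this in myoblasts, so please check. Give each plasmid a different colour, and set each gate using a mixture without that plasmid. On the assay day, sort cells positive for all three, and confirm their knockdown before testing attachment.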